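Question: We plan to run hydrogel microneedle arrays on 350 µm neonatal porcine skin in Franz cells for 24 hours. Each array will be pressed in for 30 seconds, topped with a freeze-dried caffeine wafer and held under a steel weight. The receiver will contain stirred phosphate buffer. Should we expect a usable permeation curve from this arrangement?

Best answer: An inserted object held only by a loose load is worth a moment's thought. Such contacts can give way when liquid is poured around them, after which the measurements describe something that is no longer attached. With microneedles, this happens under liquid reservoirs. The array can come out despite a permeable weight, and without skin water it stays unswollen and delivers nothing.

That problem involves a flooded donor, though, and your caffeine comes as a solid wafer. A conventional weight is suitable for solid reservoirs.

Expect the needles to draw water from the skin, the wafer to dissolve gradually against the swollen backing, and caffeine to accumulate in the receiver. The rate will depend on your formulation. Press in the array, add the wafer and weight, and sample as planned.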